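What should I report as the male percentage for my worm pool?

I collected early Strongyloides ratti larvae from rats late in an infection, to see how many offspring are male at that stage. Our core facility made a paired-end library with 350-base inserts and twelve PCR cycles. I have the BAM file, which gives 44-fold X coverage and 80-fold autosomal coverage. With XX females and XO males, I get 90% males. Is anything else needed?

You need the X:autosome ratio of females prepared the same way. Your calculation sets it to 1, but in amplified S. ratti libraries it can be near 0.7, enough to make an entirely female sample look mostly male. The likely cause is poor amplification of very AT-rich fragments, which more sequencing won't cure.

1. Compare GC content in your reference. The X is only about two points below the autosomes, but in a genome this AT-rich that can matter.

2. Measure the female baseline, b. This is the most important step. Send the facility replicate samples of infective larvae, which are always XX. Ask for the same DNA input, polymerase, twelve cycles and sequencer, and apply the same mapping filters.

3. If controls are impossible, estimate b from your BAM. Tile uniquely mappable regions with 350-base windows, group the autosomal windows into narrow GC bins, and find each bin's mean depth. Predict every X window's depth from its bin, leaving out those with sparse autosomal support. Mean predicted X depth over mean autosomal depth is b. Recompute your observed ratio, R, using those same windows.

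4. Calculate m = 2(1 − R/b), which assumes that larvae contribute equal DNA. For now, your R of 0.55 and a borrowed b of roughly 0.7 suggest about 40% males. Label that provisional, since a borrowed value only suits the same species and a similar protocol.

5. Check that the corrected ratio holds steady across GC bins and X scaffolds. Known females should land near 1 and males near 0.5. Estimates well beyond 0–100% signal a bad calibration.

6. Take error bars from replicate libraries. Being 5% off in b can cost up to about ten percentage points.

Support for the low baseline is limited, and other labs' results vary. Mapping or assembly faults could also contribute, and GC modelling may not remove the whole deficit, so verify it with real females if you can.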